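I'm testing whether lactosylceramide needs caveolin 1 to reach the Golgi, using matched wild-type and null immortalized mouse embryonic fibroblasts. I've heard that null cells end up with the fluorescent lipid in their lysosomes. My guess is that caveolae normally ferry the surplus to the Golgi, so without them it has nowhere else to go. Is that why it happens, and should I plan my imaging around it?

Your explanation is possible, but nobody has established it, and altered membrane composition might instead slow lysosomal exit. The buildup in late endosomes or lysosomes does occur in certain lines like yours, after hours of loading, while 15-minute uptake looks normal. Not every lab gets the same result, so test yours. Apply 5 µM albumin-bound BODIPY-lactosylceramide for 3 hours at 37 °C, wash, chase for 1 hour, and compare LysoTracker overlap against 15-minute controls. If the nulls show an excess only late, plan around that timing, and treat the Golgi route as a separate question.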